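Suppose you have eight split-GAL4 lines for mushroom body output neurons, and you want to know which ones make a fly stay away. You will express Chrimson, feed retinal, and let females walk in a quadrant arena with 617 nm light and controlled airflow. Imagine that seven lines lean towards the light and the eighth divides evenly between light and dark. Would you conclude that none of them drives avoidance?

You could be throwing away your best candidate. Under these conditions, empty split-GAL4 flies carrying Chrimson are attracted to the light. Your eighth line may be pushing against that attraction, and some of the other seven may be too. Empty conventional GAL4 won't warn you, because those flies aren't attracted.

So the step that matters most comes when you set up crosses. Make a ninth, with empty split-GAL4 and the very same Chrimson stock. Keep rearing, retinal and illumination alike, collect females three to seven days old in groups of 20, and alternate all nine genotypes through the same arena.

Give each group 30 seconds to settle, 30 with two opposite quadrants lit, 30 of rest, and 30 with the other pair lit. Does swapping solve our problem? No. It cancels a favourite corner, but a fly that likes light just follows it.

Now count. Flies in light minus flies in dark, over the total, is your preference index. Average the final five seconds of both lit periods, so each group gives one number. Subtract the control's mean from each line's mean. For the standard error, square each genotype's standard deviation, divide by its number of groups, add the two terms and take the square root. Correct for your eight comparisons.

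Say the eighth line falls clearly below the control. It might drive avoidance, or it might just lack that stock's bias. Try other drivers for the cell type, since drivers can disagree, and examine the brain and nerve cord for stray expression. An arena with less baseline attraction helps you tell aversion from a weaker pull towards light. Before making the claim, run line and control with and without retinal. An equally large gap without retinal should make you suspect the stocks and go first to another driver.

For today, keep all eight lines, add the ninth cross, and judge every line against it.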